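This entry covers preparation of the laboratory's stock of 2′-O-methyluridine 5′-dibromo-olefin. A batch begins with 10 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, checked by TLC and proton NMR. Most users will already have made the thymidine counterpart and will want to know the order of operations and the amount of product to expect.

Simply repeating the thymidine route can turn most of the batch into polar material that forcing will not rescue. Uracil may be trapping the aldehyde, although the byproduct's structure is unestablished.

1. Benzoylate N3 first, because this determines success. Use 15 mmol of benzoyl chloride and 18 mmol of diisopropylethylamine in pyridine for 3–4 hours at room temperature. The trityl prevents esterification.
2. Work up, then expose the alcohol with 3% trichloroacetic acid in dichloromethane and 30 mmol of triethylsilane for one hour. Wash with bicarbonate and chromatograph.
3. Verify protection before risking oxidation. The NH signal should be missing, and a benzoyl carbonyl should appear near 168–170 ppm.
4. Form the aldehyde with IBX (2.5 equivalents) in acetonitrile for two hours in a shielded 85 °C bath. Chill, filter and coevaporate with dry acetonitrile.
5. Generate the ylide from CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane for 30 minutes at 0 °C. Add the aldehyde dropwise and stir for two hours at room temperature.
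6. Work up, precipitate phosphine oxide in cold ether and chromatograph. Expect roughly 3–4 mmol.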